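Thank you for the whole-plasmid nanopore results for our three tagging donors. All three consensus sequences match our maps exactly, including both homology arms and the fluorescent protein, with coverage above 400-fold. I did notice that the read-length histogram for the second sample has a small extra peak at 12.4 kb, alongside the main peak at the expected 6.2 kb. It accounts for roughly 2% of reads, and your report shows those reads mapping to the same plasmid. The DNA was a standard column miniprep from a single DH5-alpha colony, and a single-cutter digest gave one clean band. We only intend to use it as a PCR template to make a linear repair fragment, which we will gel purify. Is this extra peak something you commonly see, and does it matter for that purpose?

Yes, this is common, and it does not matter for your PCR. A peak at exactly twice the expected length, with reads mapping to the same plasmid, is almost certainly a plasmid dimer, meaning two copies joined head to tail in one circle. Small amounts occur even in recA-deficient strains such as DH5-alpha. Two molecules occasionally being recorded as one read can also contribute.

Your digest agrees, because a single cutter cuts a dimer twice and releases two ordinary 6.2 kb fragments. Each copy also gives the same PCR product, so there is no need to retransform or resequence.

You can use all three preps as they are:

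1. Use about 1 ng of plasmid per 50 µl reaction with a high-fidelity polymerase for 25 to 30 cycles. Pool several reactions if you need more material, since extra cycles add errors and side products.
2. Add 10 to 20 units of DpnI per reaction and incubate for an hour at 37 °C. This digests the methylated template, whether monomer or dimer, and leaves your product intact.
3. Gel purify as planned, ideally under blue light to avoid UV damage. An extra column wash and a small elution volume help give clean, concentrated DNA for delivery.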